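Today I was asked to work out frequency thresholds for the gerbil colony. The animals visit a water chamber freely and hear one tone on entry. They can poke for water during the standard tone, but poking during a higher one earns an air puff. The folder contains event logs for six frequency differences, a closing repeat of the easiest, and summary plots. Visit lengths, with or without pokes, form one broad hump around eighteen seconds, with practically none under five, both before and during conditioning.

A missing poke tells me about hearing only if the animal was considering a drink. In free-access tasks that can fail, because animals may run in and straight out again. Those visits look like withholding to either tone, pushing hits and false alarms towards one and making discrimination seem worse than it is. They show up as a sharp peak of very short, pokeless stays, which I would exclude with a single cutoff before reporting the results both ways.

These plots have no such peak. Even the pokeless visits sit within the broad hump, and hardly any gerbil leaves within five seconds. A cutoff low enough to catch darting would remove next to nothing, while a higher one would cut arbitrarily into ordinary visits and could discard real avoidance. I will score them all.

First I will group the visits by gerbil and frequency difference, taking safe and punished visits from the same days. Withholding to the higher tone is a hit, and withholding to the standard is a false alarm. For both rates I will use (pokeless visits + 0.5)/(visits + 1), so that a perfect run cannot give an infinite score.

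Next comes d′ = z(H) − z(F), where H and F are those rates and z is the inverse normal cumulative distribution. I will plot it against frequency difference and interpolate the crossing at 1. Beside it I will put the criterion, −[z(H) + z(F)]/2, since the gerbils may grow more cautious as the tones converge.

Then I will compare poke latencies, because hesitation on punished visits could reveal discrimination that the counts miss. Last, I will see whether performance recovered in the closing easy block, which would show that they were still following the task. My report will give one threshold per gerbil, based on all its visits.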